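Selenium analysis of marine algae is meant to reveal which forms of the element are inside the cells. Selenite from the medium, however, stays on their surfaces through saline washes and is counted as internal. Washing with phosphate lowers it, probably by competing for binding sites.

Our spectroscopy users meet something similar when comparing mutant and normal photosystems. Unequal amounts of loose carotenoid accompany the purified complexes and mimic a change in their integral pigments, until another gentle gradient removes the excess. In each case, being recovered together is mistaken for belonging together.

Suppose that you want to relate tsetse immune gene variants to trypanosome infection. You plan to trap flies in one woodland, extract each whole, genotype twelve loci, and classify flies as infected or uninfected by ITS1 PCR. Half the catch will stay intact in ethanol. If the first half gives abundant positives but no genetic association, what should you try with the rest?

Before adding loci, consider that your classification also rests on joint recovery, which admits bystanders. A resistant fly that has recently drunk infected blood can land in your infected group. That enlarges the group and could dilute a real association, although there may be none to find.

Unlike surface selenite or loose pigment, this material won't yield to washing or further purification, so it must be cut away beforehand. Preliminary reports give ingested trypanosome DNA up to eight days in abdomens, but 24 hours in heads.

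Send us heads with proboscises, each removed with a fresh blade, and keep the bodies. Heads miss infections confined to the midgut, which need dissection. However, one 60 µL extract detects Sodalis, T. vivax, T. congolense and unexpectedly frequent T. brucei. Repeat your analysis on head positivity, one trypanosome species at a time.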